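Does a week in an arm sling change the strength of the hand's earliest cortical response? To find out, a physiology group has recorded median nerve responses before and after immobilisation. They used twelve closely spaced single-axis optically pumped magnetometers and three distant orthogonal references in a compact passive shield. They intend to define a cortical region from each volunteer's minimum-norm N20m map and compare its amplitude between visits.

The comparison depends on finding the right region. Interference left after reference regression can shift the map's maximum, so that amplitudes are read from the wrong cortex. First-order homogeneous field correction (HFC) may halve sensor amplitudes, which seems unacceptable when amplitude is the outcome. Yet it can remove proportionally more noise, and a corrected source model accounts for much of the attenuation. Include it provisionally and judge it by signal-to-noise ratio (SNR).

First, notch out mains frequencies, filter at 3–150 Hz and remove bad channels, since HFC spreads their noise. Regress the references out of every scalp channel.

Next, arrange the n unit sensor orientations in an n × 3 matrix N and multiply the data by M = I − N pinv(N). Avoid second order, which costs eight dimensions instead of three. Substitute ML for the lead field L. Epoch, estimate covariances and invert at rank n − 3.

Then comes the deciding test. Repeat everything without HFC on the same channels and trials. At sensor and source levels, calculate SNR = |peak mean − baseline mean| / baseline standard deviation, with a 3 ms peak window and a baseline from −200 to −100 ms. Choose HFC if SNR improves across volunteers and the maximum stays near the central sulcus. Ideally, reserve separate trials for this choice.

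The test matters because evidence for the benefit is narrow. Beamformers may gain nothing, and HFC can hurt when interference is weak or nearly parallel sensors sample only one field lobe. For the target's lead field l, check that ‖Ml‖/‖l‖ exceeds the fraction of baseline noise retained.

Finally, map sensitivity as the norm of each location's lead field, and distrust maxima where it is low, especially at the array's edge. Only then define each volunteer's region, apply the chosen pipeline to both visits and compare the paired source amplitudes.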